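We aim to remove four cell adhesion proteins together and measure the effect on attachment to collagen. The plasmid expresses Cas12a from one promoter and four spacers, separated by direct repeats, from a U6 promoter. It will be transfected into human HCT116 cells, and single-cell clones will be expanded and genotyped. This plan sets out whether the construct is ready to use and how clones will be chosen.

Use the compact array as built and screen clones in the usual way. Such arrays are a concern in stably transformed rice, where they can edit poorly and near-complete biallelic editing calls for a dedicated Pol II cassette plus hammerhead and HDV ribozymes around each crRNA. Our host is a human cell line. Compact arrays work in mammalian cells, so there is no reason to rebuild this one.

Efficiency varies among laboratories and guides, so we will first check all four sites by amplicon sequencing of the transfected pool. If one site lags, we will replace its spacer.

We will then genotype at least 30 independent clones and record f, the fraction with disruptive edits in every allele of all four genes. Any further round will include at least ln(0.05)/ln(1-f) clones, giving a 95% chance of recovering a complete knockout. For instance, an f of 0.2 would require 14. Clones will enter the attachment assay once loss of all four proteins is confirmed.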